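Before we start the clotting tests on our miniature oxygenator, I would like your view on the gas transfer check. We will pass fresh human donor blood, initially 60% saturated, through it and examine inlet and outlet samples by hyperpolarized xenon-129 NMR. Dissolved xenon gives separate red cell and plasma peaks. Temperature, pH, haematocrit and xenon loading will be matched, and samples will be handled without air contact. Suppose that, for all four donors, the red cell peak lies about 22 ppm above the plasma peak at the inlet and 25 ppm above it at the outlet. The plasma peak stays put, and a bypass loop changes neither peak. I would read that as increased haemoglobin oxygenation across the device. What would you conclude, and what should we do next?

First, is the shift in the right direction? Here I am relying on known behaviour of xenon in human blood: the red cell resonance moves to higher chemical shift as haemoglobin becomes oxygenated, while the plasma resonance barely moves. The separation runs from roughly 20 ppm in deoxygenated blood to about 25 ppm near full saturation. So 22 ppm is reasonable for your 60% inlet, and 25 ppm suggests a well oxygenated outlet. The relationship need not carry across species, but you are using human blood.

What else does an oxygenator do that might move that peak? It strips carbon dioxide, which changes pH, and it can warm or cool the blood. You have matched both pH and temperature, so neither explains the difference. Matching haematocrit and xenon loading likewise removes differences in cell fraction or dose. Oxygen picked up during sampling could mimic success, but the samples avoid air, and an artefact of tubing, elapsed time or handling should also appear with the bypass loop.

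The bypass does not reproduce damage inside the device, so I should consider haemolysis. Releasing haemoglobin would tend to weaken the red cell signal and disturb the plasma peak, which fits poorly with a distinct red cell peak moving away from a stationary one. Oxygen and deoxyhaemoglobin also affect how quickly xenon loses polarisation. That would complicate a comparison of peak heights, but you are measuring positions, with plasma as an internal reference against field drift.

Finally, the response is curved, becoming steeper at high saturation, so three ppm cannot be converted proportionally into a saturation gain. Your claim is only that oxygenation increased, and a steadily rising curve supports that. Seeing the same change in all four donors makes an individual peculiarity unlikely too.

I would conclude, with high confidence, that the device increases haemoglobin oxygenation under the conditions tested. Do the gas transfer check as you describe and, if those are the spectra you get, move on to the clotting tests.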